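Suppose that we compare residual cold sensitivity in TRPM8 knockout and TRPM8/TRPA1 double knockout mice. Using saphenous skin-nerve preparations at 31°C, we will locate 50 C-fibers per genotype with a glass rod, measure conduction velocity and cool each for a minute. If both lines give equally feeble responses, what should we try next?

A modest sample is here standing in for a mixed population. Such samples often omit rare members, however much those members contribute: a class unseen in 50 draws could still make up 6% of the whole.

TRPM8 knockouts appear to retain a few strongly cold-responsive fibers. The rod can miss even the mechanosensitive ones, probably through scarcity, so residual sensitivity is understated and different genotypes may look alike.

The next step is therefore a separate cold search in both lines. Raise the bath to 33–35°C, since 31°C may hide fibers with warm thresholds. Pass a 1 cm³ ice cube just above the corium without contact. Ring each briskly firing spot, confirm a single unit, rewarm, and cool to about 7°C over 60 seconds. Log at least 100 filaments per line, negatives included, and calculate the percentage of responders from the rod sample alone.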